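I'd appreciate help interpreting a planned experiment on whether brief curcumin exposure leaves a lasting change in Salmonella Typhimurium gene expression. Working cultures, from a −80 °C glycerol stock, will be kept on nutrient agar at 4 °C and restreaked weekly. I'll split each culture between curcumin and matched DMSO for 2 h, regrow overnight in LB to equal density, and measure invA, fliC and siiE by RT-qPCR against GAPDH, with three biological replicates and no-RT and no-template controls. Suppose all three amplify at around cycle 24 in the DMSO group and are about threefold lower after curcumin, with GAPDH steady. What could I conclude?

Let's start with what the two arms share. Weekly restreaking can accumulate variants with altered motility or invasion gene expression, but we split each culture, so both arms inherit the same history. That would fail to cancel if the culture were mixed and curcumin favoured low expressers. To get a threefold drop that way, we would need roughly two thirds of the expressing share to be displaced, which demands strong selection in only two hours. That is unlikely without substantial killing, and amplification around cycle 24, with clean no-RT controls, argues against a stock that has lost expression.

Next we ask whether equal density means equal physiological state. These genes vary with growth phase, and a steady GAPDH does not guarantee a match. However, even a twofold setback in viable cells costs only about one doubling, roughly half an hour, which is small against an overnight incubation. We would need a much longer delay to make timing a persuasive explanation, and viable counts after exposure would reveal heavy killing.

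Finally, only one arm can carry curcumin into the regrowth. With a wash or an ordinary hundredfold dilution, little remains, and curcumin also degrades in warm, near-neutral medium. Continued exposure is therefore an unlikely explanation. Any residue affecting the RT-qPCR generally should also shift the reference gene.

So we can conclude that brief curcumin exposure leaves invA, fliC and siiE transcripts about threefold lower, roughly 1.6 cycles, relative to bacterial GAPDH (gapA) after overnight regrowth. That is a lasting change over the interval tested. Because these genes share regulatory links, including HilD, they may reflect one upstream effect. We would need further passages and functional assays before claiming stable inheritance or reduced invasion and motility, and the result does not identify an epigenetic mechanism.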